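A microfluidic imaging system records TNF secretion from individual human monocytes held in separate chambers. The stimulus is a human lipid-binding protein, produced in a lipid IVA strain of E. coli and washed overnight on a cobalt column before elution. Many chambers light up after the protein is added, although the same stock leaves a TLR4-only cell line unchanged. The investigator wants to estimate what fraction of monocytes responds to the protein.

A monocyte responds to everything it can sense in a preparation, whether it is observed alone or in bulk. The bright chambers therefore reflect the protein together with any bacterial stimulants that survived purification.

Lipid IVA does not activate human TLR4, so a silent TLR4 line is expected even when other stimulants remain. These are probably lipoproteins that signal through TLR2, and long column washes can leave them behind. If they associate with lipid IVA, a resin that captures the lipid should take them along. That mechanism is unproven, but it would explain why polymyxin B resin can strongly reduce their activity.

The first requirement is thus to treat the stock. Dialyze it into phosphate-buffered 150 mM NaCl at pH 7.4, bring it to 1 mg/ml and hold some back. For each milligram, rinse 200 µl of resin twice with endotoxin-free PBS. Once a small portion has shown acceptable stability and recovery, mix the rest continuously with resin for 8 hours at room temperature. Remove the beads, sterile-filter, measure the concentration again and freeze aliquots.

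The second requirement is a detector that sees what remains. CD14 probably amplifies responses to these contaminants, so cells with little of it can give false reassurance despite excellent synthetic lipopeptide sensitivity. Choose fluorescent THP-1 NF-κB reporters supplemented with TLR4, MD2 and CD14. Incubate 50,000 cells in 100 µl for 24 hours and read viable cells, including buffer, ultrapure LPS and lipopeptide controls.

Because a more dilute stock also gives less signal, titrate treated and untreated material at equal protein concentrations bracketing the chamber dose. If that dose still reads above buffer, use fresh resin or mammalian expression.

Finally, these conditions rest on little evidence, and reduced activity does not establish complete removal. Repeat the imaging with treated protein, and judge its responding fraction against an empty-vector preparation carried through every step.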